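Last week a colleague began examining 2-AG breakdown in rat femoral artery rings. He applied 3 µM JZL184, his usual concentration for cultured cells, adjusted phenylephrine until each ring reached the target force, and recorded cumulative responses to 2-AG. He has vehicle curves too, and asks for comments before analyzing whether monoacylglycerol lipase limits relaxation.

Using plenty of inhibitor is the customary way to ensure blockade, but it fails if the inhibitor also relaxes the vessel. His concentration is ten times the level above which JZL184 reportedly relaxes rat mesenteric arteries. Adjusting phenylephrine could have hidden such an effect, so matching starting forces does not make the groups comparable.

The mesenteric threshold is only loosely established, and femoral rings may tolerate more. He can settle this by contracting fresh rings and following vehicle, 300 nM and 3 µM JZL184 for the time a curve requires, with no 2-AG and no further phenylephrine. Only concentrations that hold tone as well as vehicle are usable.

If 3 µM fails, he should repeat the experiment with a 40-minute incubation at 300 nM, or lower if that also reduces tone. JZL184 attaches covalently, so blockade grows with exposure. He should then add 1 nM to 10 µM 2-AG and compare pEC50 values, or curve areas if there is no plateau. An unchanged curve calls for longer incubation or an enzyme assay before more drug.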